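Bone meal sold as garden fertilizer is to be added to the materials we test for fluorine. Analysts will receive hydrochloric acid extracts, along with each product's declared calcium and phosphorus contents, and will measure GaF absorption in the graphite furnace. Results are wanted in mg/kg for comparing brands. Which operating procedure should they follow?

1. Set vaporization to about 1300 °C. Using 1600 °C adds no signal and, in simple 0.1 mg/L fluoride solutions, increases phosphate's high bias and makes otherwise harmless calcium (200 mg/L) lower recovery by roughly a fifth.

2. Check recoveries with calcium and phosphate added separately at sample levels, because bone meal's biases may differ.

3. Examine each spectrum, since cooling only reduces phosphate interference and calibration cannot remove overlap.

4. Dilute toward 0.1 mg/L fluoride and apply standard addition to compensate for remaining sensitivity changes. Report that result, corrected for dilution and sample mass.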